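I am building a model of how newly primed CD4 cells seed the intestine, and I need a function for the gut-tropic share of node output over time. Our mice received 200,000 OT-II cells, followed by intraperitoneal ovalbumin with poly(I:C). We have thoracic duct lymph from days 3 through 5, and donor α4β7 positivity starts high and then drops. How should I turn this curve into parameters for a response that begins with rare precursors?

A direct fit would probably assign too much gut tropism to the earliest emigrants. With your immunization, a large OT-II input raises the day 3 α4β7+ share in mesenteric nodes above that from a 5,000-cell input, and the excess is gone by day 5. Adjusting upward for supposed competition during priming would worsen the error. Nor can you treat the whole decline as the bias, since it may include real changes over time.

Get an independent estimate before fitting.

1. Set up recipients of 5,000, 50,000 and 200,000 cells with your existing immunization. Collect mesenteric nodes on days 3 and 5. Nodes must carry the early comparison because low-input blood will contain too few donor cells.

2. Calculate D = high-input percentage − low-input percentage for α4β7, CXCR5 and double-positive cells on each day. Use confidence intervals to judge whether the α4β7 gap closes. Expect no detectable shift in the other two.

3. Weigh terminal blood and compute each subset's relative egress as donor cells per gram of blood / donor cells in nodes. These ratios should be similar across inputs, giving you no reason to add a dose-dependent exit term. They also reflect survival and tissue entry, so do not use them as literal exit rates.

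4. Anchor the differentiation parameters to the lowest input that gives adequate counts. Label the early lymph curve as dose-dependent, and use D to guide a sensitivity analysis with lower starting values. A difference measured in nodes is not an exact correction for lymph.

5. Retain lymph sampling if you model CXCR5+PD-1+ emigrants, which blood can miss, and pair future large transfers with a low-input node group.

Keep the dose term empirical, since its mechanism is unresolved. Support is limited to this receptor and regimen, so extending the model to others calls for a fresh titration.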